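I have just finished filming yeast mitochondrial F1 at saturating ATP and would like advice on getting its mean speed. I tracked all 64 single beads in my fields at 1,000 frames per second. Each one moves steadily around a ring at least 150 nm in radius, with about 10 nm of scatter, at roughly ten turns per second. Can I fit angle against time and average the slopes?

Yes, you can. That approach misleads when clear circles are picked from a larger set of blurry tracks, which may hide faster rotors, or when noise crosses the orbit's center and erases turns. Those cases call for directional power spectra. Your rings account for every single bead, and their radii are at least fifteen times the scatter, so neither problem applies.

Fit each circle's center, unwrap atan2(y − yc, x − xc), and divide its slope against time by 2π. Report the mean of all 64 speeds with its standard error.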